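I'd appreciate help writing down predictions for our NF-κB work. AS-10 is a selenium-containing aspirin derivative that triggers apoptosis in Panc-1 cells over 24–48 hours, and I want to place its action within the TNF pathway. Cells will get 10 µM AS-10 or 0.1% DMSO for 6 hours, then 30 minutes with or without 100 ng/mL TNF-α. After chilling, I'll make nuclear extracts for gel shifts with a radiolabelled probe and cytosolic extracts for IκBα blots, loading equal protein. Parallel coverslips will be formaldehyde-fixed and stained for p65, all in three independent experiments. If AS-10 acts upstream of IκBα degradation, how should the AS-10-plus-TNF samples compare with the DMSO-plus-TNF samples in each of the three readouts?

Let's draw the chain first: TNF activates IKK, IκBα is phosphorylated and degraded, and p65 enters the nucleus and binds DNA. Then we ask what else differs between our two TNF-treated samples.

One has spent six hours with a compound that eventually kills these cells. Dying cells might respond poorly to TNF, and equal protein loading wouldn't cancel that, because their protein still counts. To mimic strong inhibition, though, a large fraction would have to be incapacitated already and still be harvested. With apoptosis developing over 24–48 hours, that is unlikely at six and a half, and an extra 30 minutes of TNF is short for adding much death. We can also see the cells on our coverslips: cytoplasmic p65 in well-spread cells with intact nuclei would be hard to blame on death. General deterioration would also be a poor explanation for IκBα staying at its unstimulated level.

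We should also consider resynthesis, since NF-κB induces IκBα and our DMSO control could start refilling its pool while the inhibited cells don't. That would narrow the difference on the blot. But recovery is usually substantial nearer an hour, so at 30 minutes with this strong TNF dose we should still see clear depletion. Our samples without TNF show whether AS-10 changed the starting level.

So, if AS-10 acts upstream of degradation, we predict that AS-10 plus TNF gives a weaker NF-κB gel-shift band, a stronger cytosolic IκBα band, and less nuclear p65 with more remaining in the cytoplasm, all relative to DMSO plus TNF. A complete block would look like the unstimulated cells, and a partial block would fall in between. That pattern places the action at or before IκBα degradation, without distinguishing among the receptor complex, IKK and the degradation machinery.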